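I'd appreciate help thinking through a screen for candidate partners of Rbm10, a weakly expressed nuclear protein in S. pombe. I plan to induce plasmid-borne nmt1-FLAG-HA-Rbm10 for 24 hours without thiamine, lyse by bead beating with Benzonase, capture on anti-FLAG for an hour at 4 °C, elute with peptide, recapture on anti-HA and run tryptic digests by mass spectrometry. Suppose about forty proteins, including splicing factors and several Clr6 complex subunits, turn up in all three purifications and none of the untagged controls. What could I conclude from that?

Tandem affinity purification relies on a soluble bait with accessible tags and complexes that survive two captures. I see no reason for Rbm10 to fail those requirements, and Benzonase should help release it from chromatin.

The method also works best near native abundance, whereas induced nmt1 will put this scarce protein far above that. Could the excess recruit Clr6 subunits artificially? It could favour some weak contacts, but to spoil the screen those would have to dominate the list. I would expect indiscriminate sticking to yield mostly chaperones, ribosomal proteins and abundant enzymes. Several subunits of one nuclear complex, alongside splicing factors, look more selective than that.

I also wonder about nucleic acid bridging, since Rbm10 is an RNA-binding protein. Benzonase should remove most long tethers, although short protected stretches may survive.

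I would conclude that these forty or so proteins reproducibly and specifically co-purify with overexpressed Rbm10, making them sound candidate partners and suggesting links to splicing and the Clr6 deacetylase complex. That is what I wanted from a screen. Direct binding, function and association at native levels remain open, and I would follow up the best hits by co-immunoprecipitation with endogenously tagged proteins.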